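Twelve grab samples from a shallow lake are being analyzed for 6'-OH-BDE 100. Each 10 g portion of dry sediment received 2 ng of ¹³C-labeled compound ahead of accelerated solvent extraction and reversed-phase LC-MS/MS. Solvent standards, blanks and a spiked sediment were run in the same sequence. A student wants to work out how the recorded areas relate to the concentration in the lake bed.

Add the parent peak and its slightly earlier product peak in each channel before taking any ratio. The reason is that native and labeled molecules both become an unidentified OH-pentaBDE, a change this extraction encourages.

If a fraction x converts, a signal S divides into S(1 − x) and Sx. The first term alone can sink below detection, whereas the total remains S, provided the species respond alike, which is not established. Hence R = native total/labeled total. Treating blanks and standards identically, fit R = a × (native/labeled concentration ratio) + b. Then C = [(R − b)/a] × 2/10 ng/g.

Because the label converts too, it marks both positions in every injection despite matrix shifts. Learn their separation from the spiked sediment and a standard. Count only native peaks that coelute there and show the confirmation transition, flagging product found without parent.

Equal conversion predicts matching product shares across channels, so check them. State spike and label recoveries using the totals, since the true concentration could still be almost double your answer.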